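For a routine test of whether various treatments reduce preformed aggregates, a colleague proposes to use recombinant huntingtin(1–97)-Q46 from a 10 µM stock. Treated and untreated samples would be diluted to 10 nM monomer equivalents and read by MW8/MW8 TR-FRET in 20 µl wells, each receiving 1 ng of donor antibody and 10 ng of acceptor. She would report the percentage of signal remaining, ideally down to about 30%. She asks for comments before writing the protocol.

The sample concentration has to go up about fiftyfold. This assay detects nothing from these aggregates below roughly 40 nM, so at 10 nM both treated and untreated wells will read as blank, and the percentages will be ratios of noise. The antibody amounts also need correcting, since they belong to a 6 µl well. The protocol should run as follows.

1. Plan on several hundred nanomolar to 1 µM in the well. If there is too little material for that, use the washed MW8/MW8 electrochemiluminescence (MSD) format, which is over a thousandfold more sensitive and suits low nanomolar samples. Changing to 4C9/4C9 TR-FRET would still leave a limit near 20 nM.

2. Scale the antibodies to the volume. Prepare a mix with about 3.3 ng MW8-terbium and 33 ng MW8-d2 in every 10 µl.

3. Try 500 nM final first. Resuspend the 10 µM stock, dilute it tenfold, and combine 10 µl with 10 µl of mix.

4. On the first plate, include a replicate twofold series from about 2 µM to below 10 nM final, beside buffer blanks, uncleaved fusion protein and cleaved Q16. This provides a calibration curve and locates any hook from antigen excess, whose onset is unknown.

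5. Incubate for one hour at room temperature, then read the ratio of acceptor to donor emission.

6. Set the detection threshold at the blank mean plus three standard deviations. If dilution raises the signal anywhere in the series, work below that peak.

7. Choose a concentration high in the proportional part of the curve, with the smallest remainder of interest several times above the limit. At 500 nM, 30% remaining is 150 nM, nearly four times the expected limit.

8. Run all treated and untreated samples at that one dilution, convert their signals using the curve, and report each treated value as a percentage of the untreated control.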